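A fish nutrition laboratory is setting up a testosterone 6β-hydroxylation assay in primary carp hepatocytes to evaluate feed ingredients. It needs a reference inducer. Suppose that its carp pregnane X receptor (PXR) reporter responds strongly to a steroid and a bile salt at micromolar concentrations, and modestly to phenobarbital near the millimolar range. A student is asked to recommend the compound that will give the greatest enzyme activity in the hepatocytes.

Question 1. Can the student make the recommendation from the reporter results?

Answer. No. The reporter suggests which concentrations to try, but its tallest curve need not identify the best inducer in liver cells. In zebrafish hepatocytes, millimolar phenobarbital can produce about twice the 6β-hydroxylation of the steroid androstanol, although androstanol is the more efficacious reporter agonist. A bile salt can activate the reporter well and scarcely raise enzyme activity. Hepatocytes may remove such compounds faster than reporter cells do, though this has not been established. The absence of the constitutive androstane receptor in fish is also no reason to drop phenobarbital, which can activate PXR.

Question 2. What procedure would settle the choice?

Answer. First, build a concentration series around each compound's active range in the reporter, taking phenobarbital to about 3 mM. Stopping at 100 μM could make it look inactive. Second, expose carp hepatocytes alongside vehicle controls, starting with 48 hours, and exclude concentrations that lower viability. Third, measure the 6β product separately from other metabolites and normalize to time and protein. Fourth, fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), in which C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Finally, compare EC50 and maximum separately between the assays, and recommend the compound with the highest reproducible hepatocyte maximum.

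Question 3. What should be checked before the result is explained or generalized?

Answer. If the steroid or bile salt disappoints, the student should follow its concentration in the medium or replenish it during exposure. Disappearance of the parent compound, or stronger induction with fresh doses, would point toward depletion. A second substrate, such as flurbiprofen, will show whether the ranking depends on the readout. The zebrafish pattern is itself thinly supported and may not hold in carp, where these compounds might induce differently or not at all. Results in culture also cannot establish what a feed will do in whole fish.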